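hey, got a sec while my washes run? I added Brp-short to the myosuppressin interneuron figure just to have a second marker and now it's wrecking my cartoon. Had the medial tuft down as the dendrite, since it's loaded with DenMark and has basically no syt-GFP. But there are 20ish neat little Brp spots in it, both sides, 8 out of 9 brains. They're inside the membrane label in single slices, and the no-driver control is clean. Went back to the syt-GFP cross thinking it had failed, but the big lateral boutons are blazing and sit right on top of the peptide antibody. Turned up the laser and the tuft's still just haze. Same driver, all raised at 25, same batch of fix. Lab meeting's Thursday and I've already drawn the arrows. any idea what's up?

Your tuft probably both receives input and makes outputs, which is common in flies. In peptidergic cells, syt-GFP may mainly track dense-core vesicles, which fits its overlap with your peptide stain. So those blazing boutons don't show that it would detect small clear-vesicle synapses in the tuft. The other contender is overexpressed Brp-short forming aggregates, which could also be bilateral.

- Before Thursday, find the cell in FlyWire or neuPrint and check the EM for presynaptic sites in the tuft.
- With spare brains, stain for RIM-binding protein. Overlap supports real active zones, whereas nc82 is less independent because aggregates might recruit native Brp.
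- Cross to nsyb-GFP. Tuft puncta without peptide would support clear-vesicle output.
- If it's still unclear, use STaR to label Brp at native levels. Spots that vanish were probably artifacts.

Keep your arrows, label the tuft "input and probable synaptic output" and add a dashed output arrow. The lateral boutons still look like the main peptide release sites.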